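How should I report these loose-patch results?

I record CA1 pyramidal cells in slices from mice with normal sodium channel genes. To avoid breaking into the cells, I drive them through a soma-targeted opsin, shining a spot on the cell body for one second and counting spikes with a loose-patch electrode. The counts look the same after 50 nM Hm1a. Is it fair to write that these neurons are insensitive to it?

Calling them insensitive could turn a real response into a false negative. Prolonged somatic illumination resembles a long current step, where rates can hold steady even though synaptic input has become more effective.

Keep your loose patch, but drive the cells with single electrical shocks to the Schaffer collaterals. Choose a strength that succeeds about half the time, lock it, and compare spike probability before and after Hm1a. Expect an increase in pyramidal cells, as in oriens interneurons, without blocking inhibition. This extrapolates from whole-cell recording, so verify it against vehicle in your configuration.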